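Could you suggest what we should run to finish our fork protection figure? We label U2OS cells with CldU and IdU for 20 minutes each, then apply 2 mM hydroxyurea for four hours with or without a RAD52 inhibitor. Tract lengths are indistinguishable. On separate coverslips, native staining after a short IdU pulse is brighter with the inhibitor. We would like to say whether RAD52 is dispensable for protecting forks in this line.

Add an S1 nuclease digestion before making that claim. Your brighter staining suggests that one nascent strand is being removed, exposing its partner. That partner would keep the fibres looking full length until S1 digests it.

1. Stall vehicle and inhibitor cultures with and without 50 µM mirin, and include unstalled controls. Plate two dishes of everything.
2. Permeabilise the attached cells for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100.
3. Rinse with PBS, then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6).
4. Give one dish 20 U/mL S1 and its twin only buffer for 30 minutes at 37°C.
5. Rinse with S1 buffer, then 0.1% BSA in PBS. Scrape, pellet, lyse and spread.

If inhibitor tracts fall below matched vehicle tracts only after digestion, and mirin rescues them, you have evidence of MRE11-dependent degradation. Gaps are also cut, so check that mirin suppresses your native signal. Rule out breaks at four hours by neutral comet assay. Precedent is slim, so establish the effect size through your own repeats.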